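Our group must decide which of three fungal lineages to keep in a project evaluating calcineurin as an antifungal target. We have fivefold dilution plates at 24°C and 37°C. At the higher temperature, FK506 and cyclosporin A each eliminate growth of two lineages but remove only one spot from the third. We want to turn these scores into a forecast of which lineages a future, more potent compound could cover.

The forecast requires the effect of losing the target completely. Call that D, measured in spots lost. A specific drug inhibiting a fraction f of the enzyme removes d = D × h(f) spots, where h rises from zero to one. Hence D ≥ d, unless off-target toxicity dominates.

The fraction f depends on entry, efflux and partner protein supply in that particular lineage. Sensitive relatives therefore cannot establish it. Using both FKBP12 and cyclophilin A does not establish it either, because f can be low for both drugs. One lost spot is compatible with a large D.

Deletion sets f to one. Obtain two independent deletions per lineage and count spots lost against the untreated parent after 48 hours. Then D ≈ n(37°C) − n(24°C), a roughly 5^D-fold reduction.

D also depends on the assay, and a mutant's advantage on agar may disappear in broth. Confirm the ranking in triplicate shaken cultures at both temperatures for up to 96 hours.

Evidence is too sparse to supply h, so keep the third lineage until these measurements are available.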